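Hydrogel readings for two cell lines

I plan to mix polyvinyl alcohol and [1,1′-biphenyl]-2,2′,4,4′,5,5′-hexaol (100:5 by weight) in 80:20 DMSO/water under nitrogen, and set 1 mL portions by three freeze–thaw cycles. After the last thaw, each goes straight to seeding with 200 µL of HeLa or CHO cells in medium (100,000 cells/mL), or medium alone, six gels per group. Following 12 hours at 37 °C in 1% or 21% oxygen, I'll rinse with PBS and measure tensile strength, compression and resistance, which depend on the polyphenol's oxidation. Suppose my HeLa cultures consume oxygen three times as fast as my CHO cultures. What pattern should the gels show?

For the gels to distinguish the lines, the cells must stay alive and respire, so first consider what they are landing on. The polyphenol might stress them by generating peroxide as it oxidises, but the solvent is a much larger problem. Freezing and thawing does not remove DMSO, and you have no washing step before seeding. Each 1 mL gel therefore holds roughly 0.8 mL of it, against only 0.2 mL of added medium.

At equilibrium that is roughly 65% DMSO, whereas cultured cells generally tolerate about 1% or less for prolonged periods. Cells settling on the surface will meet lethal concentrations within minutes to tens of minutes, long before the whole gel equilibrates. Both lines will be dead for nearly all of the 12 hours, so their usual threefold difference in oxygen consumption never comes into play. The final PBS rinse is too late to help.

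The incubator gas can still act directly on the polyphenol. Gels at 21% oxygen should oxidise more than those at 1%, and their mechanical and electrical readings may differ accordingly, but the medium-only gels will show the same shift.

To compare living cultures, exchange the DMSO out with several changes of deoxygenated buffer and then medium, keeping the gels under nitrogen. Check that the polyphenol has stayed in the gel, and use a live/dead stain at 12 hours to confirm that both lines survive on the washed material. Only then can you find out whether 20,000 cells consume enough oxygen to move the readings away from the medium-only values.

As planned, expect HeLa, CHO and medium-only gels to be essentially indistinguishable in tensile strength, compression and resistance at each oxygen level, with any systematic difference lying between the 1% and 21% groups.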